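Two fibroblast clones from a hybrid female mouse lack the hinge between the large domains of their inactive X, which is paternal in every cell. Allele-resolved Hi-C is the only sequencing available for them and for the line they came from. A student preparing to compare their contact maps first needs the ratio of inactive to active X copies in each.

Read counts equal copies times yield per copy, so the observed X ratio equals copy ratio × mapping bias × relative contact yield. Within-chromosome pairs push that last factor above 1, potentially further in edited clones, so dividing by the parent need not cancel it. For between-chromosome pairs it is approximately 1, leaving only mapping bias, which balanced autosomes measure. Therefore, count only between-chromosome pairs, excluding X–X pairs, and calculate (paternal X / maternal X) / (paternal autosomes / maternal autosomes). Support for that approximation is limited, so confirm with genomic DNA when possible.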